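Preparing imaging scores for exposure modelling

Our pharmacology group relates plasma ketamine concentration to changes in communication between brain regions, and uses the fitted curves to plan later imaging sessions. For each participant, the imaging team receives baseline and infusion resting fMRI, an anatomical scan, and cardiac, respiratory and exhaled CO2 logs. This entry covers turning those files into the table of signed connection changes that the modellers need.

The usual approach is to regress out motion and logged physiology or tissue signals, but this can leave structured artefacts that resemble connectivity. Ketamine changes that are mostly positive after such cleaning can become mostly negative after independent component analysis (ICA) denoising, so the exposure curve could point the wrong way.

1. Quantify the drug's effects on physiology and movement, because lighter cleaning may suffice when these are small.

2. Decompose each run with spatial ICA, however good the logs are. Label noise with FIX and inspect maps, spectra and time courses in both states, since the drug may affect classification.

3. High-pass data and regressors identically at 0.01 Hz to avoid reintroducing drift.

4. Jointly regress out noise components, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. This is the primary model because ICA alone misses global noise.

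5. Rerun with only physiology, only white matter and cerebrospinal fluid, and only ICA, retaining motion throughout. This essential comparison reveals whether cleaning determines the sign.

6. Scramble the Fourier phases of every ICA and physiological regressor until |r| with its source is under 0.1. Add the copies to the tissue model, where they consume degrees of freedom without targeting noise. An ICA-like outcome suggests nonspecific signal loss, whereas continued increases argue against regressor count as the cause.

7. Calculate atanh(r_infusion) − atanh(r_baseline) for each pipeline and test across participants with false discovery rate correction. Count increases, decreases and overlap, because similar totals can conceal different connections. Use dual regression as a network-level check.

8. Export every version, labelled as BOLD changes under its clean-up, and mark connections as robust or pipeline-dependent. Ask the modellers to fit each. Prefer the primary model when drug noise is large or unknown, but state that this is a judgement, since ICA may overclean and no ground truth exists.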